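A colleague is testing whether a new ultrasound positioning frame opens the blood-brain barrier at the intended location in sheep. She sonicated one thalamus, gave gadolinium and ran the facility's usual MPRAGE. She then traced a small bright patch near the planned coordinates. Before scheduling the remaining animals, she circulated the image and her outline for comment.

Most people would start with MPRAGE too, then try FLASH on realizing that strong tissue contrast can obscure faint margins. However, FLASH leaves blood bright, so nearby vessels could distort her outline. She should acquire T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), initially at TR 700 ms and TE roughly 6.4 ms, and trace that instead. It suppresses flowing blood while preserving signal from gadolinium lodged in tissue. Because reports of its benefit conflict, she should first compare it with gradient echo in her sheep, alternating scan order.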